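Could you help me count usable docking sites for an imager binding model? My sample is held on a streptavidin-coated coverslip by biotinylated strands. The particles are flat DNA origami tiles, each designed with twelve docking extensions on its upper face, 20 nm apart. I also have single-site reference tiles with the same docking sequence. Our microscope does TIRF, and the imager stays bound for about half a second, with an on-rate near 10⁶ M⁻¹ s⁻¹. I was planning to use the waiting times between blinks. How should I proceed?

Go ahead with ordinary qPAINT dark-time analysis in TIRF, and expect counts at or somewhat below twelve.

Nominal numbers can fail badly on micrometer streptavidin beads saturated with linker and then hybridized with docking strands. Those can offer a thousandth of their stated capacity, extend beyond the TIRF field, and host simultaneous events, so they call for whole-bead event counting and simulation. Your tiles lie flat and carry a few well-spaced sites, and the streptavidin merely holds them down.

1. Deposit the tiles sparsely enough to separate them. Include the reference tiles, identifiable by a marker or in a parallel channel, with identical buffer and temperature.
2. Add 5 nM imager. A complete tile will bind about 12 × 10⁶ × 5 × 10⁻⁹ = 0.06 imagers per second. It will be bright about 3% of the time, so events will seldom overlap.
3. Record an hour of 100 ms frames, using moderate laser power to limit damage to the sites.
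4. Localize the spots, correct drift, and select individual tiles, discarding aggregates.
5. Build an on/off trace for each tile. Bridge single missing frames so that flicker does not create false dark periods.
6. Fit each tile's cumulative dark-time distribution to 1 − exp(−t/τ) to obtain its mean dark time τ.
7. Pool the reference tiles to obtain the single-site dark time τ₁, which should be near 200 seconds. This calibrates k_on = 1/(c × τ₁), where c is the imager concentration.
8. Calculate N = τ₁/τ for every tile and plot the distribution.
9. Check that both halves of the recording agree and that empty areas show few events. Where you can resolve the grid, compare N with the visible spots.

A few missing sites are normal because staple incorporation is incomplete. Put the measured distribution and calibrated on-rate into your model.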